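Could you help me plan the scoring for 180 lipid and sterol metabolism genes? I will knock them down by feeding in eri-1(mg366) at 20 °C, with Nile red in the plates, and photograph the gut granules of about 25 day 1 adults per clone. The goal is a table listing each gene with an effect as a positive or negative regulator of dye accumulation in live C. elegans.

Give the table separate eri-1 and N2 columns, and fill in the regulator column last. Although many effects just shrink in N2, some invert, including those of genes like yours. Knocking down obr-2 or daf-9 increases staining in eri-1 but decreases it in N2, for reasons that haven't been worked out.

1. Take every hit into N2 for four biological replicates, checking that they agree well enough to show direction.
2. Express each result as a log fold change from the same strain's vector control. Plot N2 against eri-1 and pick out clones with opposite signs.
3. Feed those clones to stage-matched worms of both strains in a single experiment, splitting each bacterial culture between them. Add empty vector, plus pgp-2 as a control for reduced staining.
4. Confirm that the worms reach adulthood with undamaged intestines.

Classify genes directly when the strains agree. A disagreement that disappears at step 3 probably came from the separate runs. If it survives in healthy animals, keep the gene, fill in both strain columns, and write "positive" or "negative" only after a mutant or rescue shows what losing the gene does.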